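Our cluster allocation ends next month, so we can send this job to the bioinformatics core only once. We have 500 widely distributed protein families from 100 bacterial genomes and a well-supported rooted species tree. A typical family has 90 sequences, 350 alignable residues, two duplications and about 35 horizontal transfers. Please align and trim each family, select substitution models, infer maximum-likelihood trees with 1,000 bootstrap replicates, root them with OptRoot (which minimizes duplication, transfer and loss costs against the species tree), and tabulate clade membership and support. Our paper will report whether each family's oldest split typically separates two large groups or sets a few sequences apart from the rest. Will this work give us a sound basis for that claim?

The claim depends entirely on where each root lands, so I need to know what could misplace it. Are 350 residues enough for 90 sequences? Some short branches will be wrong, but the broad unrooted structure should usually be recoverable. Are 500 families enough? The standard error on a proportion would be about two percentage points at most, so sampling noise is unimportant. Systematic error, however, would not average away.

Can OptRoot locate the root amid 35 transfers? It compares the event costs of alternative rootings. Duplications can anchor a root, but there are only two, and they may be recent. Transfers affect up to a fifth of the branches, and because they can connect distant lineages, they can explain many rootings at similar cost. A few misplaced branches could then decide the winner.

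Would those mistakes favour one answer? An unrooted tree of 90 sequences has 177 branches, of which 90 lead to single sequences and many others to tiny groups. A poorly constrained root therefore has far more lopsided positions available than balanced ones. Placing a transferred or misplaced sequence outside everything else can also be a cheap way to explain it. Both effects risk producing a few sequences set apart from the rest, even when the true split was even.

Would the bootstraps expose this? No, because they measure support for unrooted splits. A branch can have full support and still be the wrong place for the root.

I am fairly confident that the job as written would not support the claim, because lopsided roots could come from the method itself. I would submit it with two additions. Root the same trees by minimal ancestor deviation, which uses branch lengths instead of event costs. Also run simulated families with known balanced and lopsided roots, matching your transfer load and alignment length, through the whole pipeline. Report a typical pattern only if it comes from a method that distinguishes those simulated cases.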